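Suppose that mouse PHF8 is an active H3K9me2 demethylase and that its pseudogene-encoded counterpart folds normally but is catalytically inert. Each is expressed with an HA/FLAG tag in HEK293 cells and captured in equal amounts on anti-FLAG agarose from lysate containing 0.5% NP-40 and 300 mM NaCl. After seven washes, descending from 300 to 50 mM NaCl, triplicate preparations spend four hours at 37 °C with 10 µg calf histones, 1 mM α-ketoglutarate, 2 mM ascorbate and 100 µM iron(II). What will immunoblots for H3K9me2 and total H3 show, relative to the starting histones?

Let's count substrate first. Ten micrograms of histones contains roughly 150 pmol of H3, perhaps 50 pmol of it dimethylated at K9. If we capture around a microgram of PHF8, we have about 8 pmol, so a few turnovers in four hours will make a visible difference. Even a slow demethylase can manage that.

Does anything run out? In an assumed 50 µl, we have 50 nmol of α-ketoglutarate, a thousandfold excess, and about 10 nmol of dissolved oxygen, replenished from air. Iron oxidises, but ascorbate recycles it. Activity may fade before four hours, so we shouldn't expect complete removal.

Could something else erase the signal? Methyllysine is chemically stable under these conditions. A co-purifying demethylase or tail-clipping protease would have to survive 300 mM salt and seven washes, then process tens of picomoles. That is unlikely, and general bead contaminants would affect the inert preparation too. Clipping would also show as a smaller H3 band with a C-terminal antibody.

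We therefore expect PHF8 to give a clearly weaker H3K9me2 band, probably with some signal remaining, while the pseudogene protein leaves it near the starting level. Total H3 should be essentially unchanged in both.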